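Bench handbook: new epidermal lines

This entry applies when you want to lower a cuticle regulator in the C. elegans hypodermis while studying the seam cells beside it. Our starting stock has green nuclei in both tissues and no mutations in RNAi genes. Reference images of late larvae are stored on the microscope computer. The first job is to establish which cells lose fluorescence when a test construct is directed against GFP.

1. Drive an intron-spaced GFP hairpin with dpy-7syn1, because unmodified dpy-7 is weakly active during seam divisions.
2. Use the starting stock and expect its seam to remain bright. Systemic RNAi does not guarantee that hypodermal silencing reaches adjacent cells.
3. Fix each tissue's exposure on non-carrier siblings, so that saturation cannot disguise losses in carriers.
4. Score both reporters for every new array and stage, since sparing rests on qualitative evidence and other groups' results vary.
5. If seam nuclei dim, retest in a sid-1 mutant. Restored brightness implicates transport, while continued dimming suggests leakage.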